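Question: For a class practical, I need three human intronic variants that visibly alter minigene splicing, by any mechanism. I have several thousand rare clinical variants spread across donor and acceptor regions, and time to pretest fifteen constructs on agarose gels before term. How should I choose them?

Best answer: False predictions are the usual fear, but your pretest will catch those. Any quick scoring rule also sheds atypical positives, much as a drug-pocket threshold borrowed from soluble proteins rejects real pockets in membrane receptors. SpliceAI does this to branchpoint variants, which can score zero. Diagnostic searches therefore need branchpoint maps and a flag for new acceptor dinucleotides between branchpoint and acceptor.

Those omissions matter only if you need a particular variant or a representative set. Any three working examples will serve your students, however many others you miss. Rank by SpliceAI, build fifteen high scorers, and keep the three with the clearest band shifts.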